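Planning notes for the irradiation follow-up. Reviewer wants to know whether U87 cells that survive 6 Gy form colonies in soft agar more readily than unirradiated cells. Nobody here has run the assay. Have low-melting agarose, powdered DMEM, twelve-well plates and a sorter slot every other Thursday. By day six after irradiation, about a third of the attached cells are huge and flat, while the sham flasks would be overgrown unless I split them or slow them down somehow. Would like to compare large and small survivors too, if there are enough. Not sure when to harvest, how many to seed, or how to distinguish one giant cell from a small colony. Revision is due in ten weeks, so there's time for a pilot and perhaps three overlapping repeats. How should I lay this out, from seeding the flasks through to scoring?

I'll harvest on day six and split the shams, keeping both arms in 10% FBS. Slowing shams with low serum could suppress their colonies even in full-serum agar, exaggerating any gain in survivors.

1. Pilot now with 1,000, 3,000 and 10,000 cells per well, then start repeats in weeks four, five and six, sorting the first and last.
2. Seed Thursday, irradiate Friday at 30% confluence (extra flasks for 6 Gy), and harvest Thursday below 80%.
3. Sort live large and small cells by scatter (100 µm nozzle or wider), sorting shams too. Unsorted cells provide the main comparison.
4. Plate triplicates in 0.5 mL of 0.35% agarose over 0.75 mL of 0.6%, both in DMEM/10% FBS made from 2× stock. Feed twice weekly.
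5. Photograph on day 1 to exclude clumps.
6. Score blind at three weeks, requiring over 100 µm and many separate cells with Hoechst, since giants can be multinucleate.

I'll report colonies per viable cell seeded, alongside plating efficiency on plastic.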